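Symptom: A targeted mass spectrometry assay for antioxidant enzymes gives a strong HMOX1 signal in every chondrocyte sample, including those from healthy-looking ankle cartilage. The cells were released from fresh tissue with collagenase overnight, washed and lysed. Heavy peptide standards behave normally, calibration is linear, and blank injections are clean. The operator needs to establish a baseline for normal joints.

Likely cause: The instrument is correctly reporting protein made during isolation. Living chondrocytes can raise HMOX1 on the order of a hundredfold during overnight digestion.

Remedy: Because the assay needs no viable cells, fix the cartilage before it meets any enzyme. Immerse fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Digest at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight. Strain, wash and lyse in 5% SDS for S-Trap processing. Cells still come free, and extraction is good enough for untargeted LC-MS/MS to quantify about 7,000 proteins.

What to avoid: A shorter digest with a translation inhibitor leaves signaling and degradation running, so short-lived targets are depleted. Histology-strength 4% fixative may impede digestion and extraction.

Confirmation: Divide tissue from several donors, fixing one portion before digestion and one after. Confirm that your target peptides remain measurable and that HMOX1 is much lower with early fixation. If it stays high, fix sooner and cut smaller pieces. The resulting baseline only approximates the joint, since agreement with an undigested proteome is unverified.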